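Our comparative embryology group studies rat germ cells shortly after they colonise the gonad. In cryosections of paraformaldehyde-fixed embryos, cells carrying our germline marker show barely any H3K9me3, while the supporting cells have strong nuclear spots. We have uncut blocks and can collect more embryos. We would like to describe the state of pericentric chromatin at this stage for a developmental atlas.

Staining requires both a mark and a preparation that keeps it detectable. The second requirement can fail selectively, as in routinely fixed E11.5 mouse germ cells, so bright neighbours cannot establish absence. In mice, additional fixation preserves the signal. It follows that you should vary fixation before interpreting darkness. Post-fix washed sections in 4% paraformaldehyde for 30 minutes at 37 °C, alongside slides given ten minutes at room temperature, and stain without retrieval. Transfer to rats is unproven, so compare these with fresh drying-down nuclear spreads. Record loss only if extended fixation and spreads both support it.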